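In spread films of hyperbranched polyethylene imine and dodecyl sulfate compressed to 40 mN/m, neutron reflectometry resolves no structures beneath the monolayer with deuterated surfactant on D2O, although two other isotopic combinations, or contrasts, jointly fit roughly 40% coverage of polymer-wrapped surfactant patches. Those two are deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O. This happens at both pH 4 and pH 10. The usual approach of fitting one structure to every contrast would therefore impose patches on a curve that does not support them.

Deuteration may change how much structure forms. Alternatively, the patches may be present but missed: deuterated surfactant nearly matches D2O, so this contrast detects them mainly through their polymer, whose amount and position are poorly determined.

A workable recipe for these films is to share layer thicknesses and the monolayer parameters, including its bound polymer, across contrasts, with equal molar amounts of surfactant chains and headgroups. Tie the volume fractions of the patches and the polymer beneath them across the other two contrasts, and allow both to be zero for deuterated surfactant on D2O. That curve then no longer constrains the patches.

Extra parameters can hide a wrong model, so check before separating contrasts in your own data.

1. Fit with shared coverage, then free one contrast at a time, allowing zero. If the shared fit is about as good, keep it.

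2. If freeing one clearly helps, retry the shared fit with other plausible polymer profiles and proton exchange fractions. If the misfit disappears, keep coverage shared. Otherwise, try separating only that contrast, and report a zero as "no structures resolved."

3. Before claiming a real difference, measure repeat films of each isotopic composition at the same surface pressure by ellipsometry, an optical measure of surface material. Subtract each bare liquid's signal and average over time. A reproducible shift matching the fitted change supports a real difference. Matching signals point to the model or the contrast's sensitivity. If repeats scatter as widely as the expected shift, the check is inconclusive, so don't claim an isotope effect.

Fitted coverage also varies with contrast in adsorbed layers of some other polyelectrolyte/surfactant mixtures. How widely this happens, including at other pressures, isn't established. Run the first check whenever any contrast shows material beneath the monolayer, without assuming the direction or size of any difference.

If no contrast shows such material and one structure describes every curve, use the usual shared fit.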